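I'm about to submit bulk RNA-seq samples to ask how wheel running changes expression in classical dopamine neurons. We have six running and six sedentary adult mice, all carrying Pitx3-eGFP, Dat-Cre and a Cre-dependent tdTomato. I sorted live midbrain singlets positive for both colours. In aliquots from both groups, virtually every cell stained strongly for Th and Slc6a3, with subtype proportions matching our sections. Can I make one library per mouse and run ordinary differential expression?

Yes, go ahead. Pooling causes trouble when Pitx3-eGFP is the only identity gate, because it admits Dat-low neurons, about half of them non-dopaminergic, which adult dissociation and sorting can enrich from a small minority to most of the sample. You also required the Dat-Cre reporter, and your aliquots confirm identity and agreement with tissue.

Prepare one library per mouse, balance the groups across preparation batches, and analyse raw counts with DESeq2 or edgeR, treating animals as replicates. Describe the population as Dat-high dopamine neurons, since your gate largely omits Th-positive, Dat-low subtypes.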